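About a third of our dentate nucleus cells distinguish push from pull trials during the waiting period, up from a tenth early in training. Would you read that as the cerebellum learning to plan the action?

Not yet. Dentate does contribute to planning, but trained animals often start leaning or preloading the handle, which could produce the same increase. I'd check three things in order:

1. Compare waiting period force, EMG or video across training. Tiny movements can pass a strict hold criterion, so try decoding push versus pull from these signals in each animal's accepted trials. If you can, retest selectivity on trials matched for force and posture, and in any animals whose movements don't predict direction.
2. Equalize trial counts and compare recording sites and unit quality, since more correct trials alone make more cells significant.
3. Examine errors or reverse the cues. Planning activity should follow the chosen action rather than the instruction.

If the increase survives, I'd say preparatory activity emerges with learning, though it could be inherited from cortex. Brief inhibition confined to the wait would test whether it matters. Without movement measurements, report it as increased direction selectivity.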